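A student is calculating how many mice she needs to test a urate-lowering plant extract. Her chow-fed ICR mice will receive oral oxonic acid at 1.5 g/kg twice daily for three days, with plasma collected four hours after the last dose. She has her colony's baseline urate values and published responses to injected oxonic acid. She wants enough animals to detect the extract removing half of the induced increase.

1. What would most people try first?

They would halve the injection-based increase. However, her regimen can leave urate near saline values, with nothing to reverse.

2. What could provide an increase?

Adding 1.5 g/kg inosine per dose gives only about 120 µM. Oral inhibitor alone, 250 mg/kg daily for seven days, can work in Kunming mice, alongside kidney injury.

3. What should determine group size?

Laboratories disagree, so she should pilot her regimen against saline at one, two, four and eight hours, then use the variance and half the rise at her chosen time.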